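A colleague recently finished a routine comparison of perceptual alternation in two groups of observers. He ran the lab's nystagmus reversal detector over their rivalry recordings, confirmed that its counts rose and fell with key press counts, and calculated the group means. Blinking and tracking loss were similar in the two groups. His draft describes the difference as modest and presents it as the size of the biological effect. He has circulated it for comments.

The word "modest" is premature. Correlation cannot reveal whether a detector inflates low rates and deflates high ones, as constant false alarms and proportional misses would. He should regress detected rates on reported rates and check the slope using physical motion reversals. If both groups share the slope and intercept, he should divide his difference by that slope and present both values. Otherwise each group needs its own correction. The evidence for such shrinkage is narrow, so his own calibration matters. Until then, the draft should say that the true difference is probably larger, by an unknown amount.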